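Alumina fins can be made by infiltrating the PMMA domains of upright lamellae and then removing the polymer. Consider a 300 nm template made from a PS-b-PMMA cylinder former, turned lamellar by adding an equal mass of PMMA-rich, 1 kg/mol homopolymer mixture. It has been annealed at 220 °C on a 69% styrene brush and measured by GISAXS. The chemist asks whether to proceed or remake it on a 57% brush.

Keep the film for examination, because its lamellae are probably mostly vertical already. The familiar requirement of 55–60% styrene describes neat copolymers. Very short homopolymers appear to seek the substrate, and upright lamellae give both species access, whereas flat ones would exclude much of the PMMA additive.

Locate the primary peak q* by following it from lightly blended films. Then look for in-plane reflections at integer multiples, with no ring. This expectation rests on limited evidence, and some compositions give mixed orientations, so verify the full depth by cross-sectional microscopy before infiltration.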